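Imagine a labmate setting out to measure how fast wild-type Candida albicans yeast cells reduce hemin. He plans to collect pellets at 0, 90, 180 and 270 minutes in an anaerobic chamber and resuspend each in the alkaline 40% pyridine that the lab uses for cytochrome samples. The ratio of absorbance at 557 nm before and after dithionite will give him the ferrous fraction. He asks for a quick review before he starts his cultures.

The time course and the chamber are good choices, but the extractant is too concentrated. With 40% pyridine, extracts of these cells give a ferrous peak that keeps growing after harvest, and he would credit that growth to the incubation. Lysis that releases interfering molecules is one possible explanation, though it is unproven. The peak stays fairly constant with 10% or 20% pyridine, and he should use 10%.

The reagents should be made that morning. He needs both 10% and 40% pyridine in 0.2 M NaOH, deoxygenated for 1–2 hours. Any ferricyanide in the cytochrome recipe must be omitted, since it would oxidize the ferrous heme he wants to measure.

For every harvest, he should set up 500 µL of degassed phosphate-buffered saline (PBS) containing 5 µM hemin and 5–10 OD600 units of washed cells at 30 °C. When its time comes, he spins the tube and keeps the pellet, which carries most of the heme. He suspends it in 600 µL of 10% reagent, with 1–2 minutes being a practical contact time, and removes the cells at top speed. Only then does he use the 40% reagent, mixing 375 µL with 125 µL PBS and 500 µL of supernatant to reach 20% pyridine.

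Even brief contact with air weakens the peak, so he must seal 900 µL in the cuvette while still in the chamber. He takes four scans from 500 to 600 nm inside 15 minutes, adds 10 µL of 0.5 M dithionite in 0.5 M NaOH, and rescans. After blank and baseline correction, he divides A557 before dithionite by A557 after and multiplies by 100.

A zero-minute value of up to about a fifth reduced is normal. He should fit a line through all four harvests, leaving the intercept free, and report its slope as percent reduced per hour.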